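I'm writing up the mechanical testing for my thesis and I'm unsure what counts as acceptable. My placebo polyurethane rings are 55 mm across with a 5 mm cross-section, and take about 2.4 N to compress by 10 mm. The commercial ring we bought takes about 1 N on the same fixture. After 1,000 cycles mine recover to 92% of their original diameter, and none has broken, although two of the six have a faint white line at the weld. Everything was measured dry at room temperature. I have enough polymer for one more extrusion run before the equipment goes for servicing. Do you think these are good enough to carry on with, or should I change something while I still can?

I'd carry on, but check the welds before using that last run. There's no universal pass mark, so justify yours against marketed rings. Your 92% recovery is reasonable, and 2.4 N will probably fall once the polyurethane is warm and wet.

The white lines suggest stress whitening or incomplete fusion. Soak the rings and comparator at 37°C until their weights level off, repeat the compression and cycling, then pull marked and unmarked welds to failure.

If the marked welds fail early, dry the ends and adjust welding temperature, time and alignment using offcuts. If the rings remain over twice as stiff as the comparator, extrude at 4.5 mm, which should cut the force by about a third. Otherwise, use the run for spare 5 mm rod.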